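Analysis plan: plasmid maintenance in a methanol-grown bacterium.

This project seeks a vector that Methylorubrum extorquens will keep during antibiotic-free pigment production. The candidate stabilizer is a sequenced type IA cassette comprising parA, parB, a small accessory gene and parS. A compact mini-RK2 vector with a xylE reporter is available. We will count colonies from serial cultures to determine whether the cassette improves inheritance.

A simple comparison of the vector with and without the insert could return a false negative. ParB can extend several kilobases from parS and repress genes needed for replication or selection, cancelling the benefit of partition. Terminators do not contain it and spacers are unreliable, so we will use DNA-bound LacI as a barrier.

1. We will establish that the empty vector is rapidly lost in this host, since mini-RK2 can be very stable. If necessary, we will weaken the trfA promoter and repress it with KorA and KorB, omitting IncC.
2. The insert will run in this order: lac operator, cloning site, entire operon with its promoter and accessory gene, parS, cloning site, lac operator. Both operators will be symmetric and of high affinity. All replication, resistance and reporter functions will lie outside them.
3. The test backbone will carry lacIq. This is the decisive requirement, because operators without plentiful repressor can leave a functional cassette performing little better than no cassette.
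4. Four plasmids will be compared: the empty and cassette-bearing vectors, each with and without lacIq. Media will contain no lac inducer.
5. Three independent cultures per plasmid will be plated nonselectively after 0, 20 and 40 generations without antibiotic. Retention will equal XylE-positive colonies divided by total colonies, with scoring verified by replica plating.
6. Copy number will be measured by qPCR to reveal effects on replication.

The primary outcome will be the retention of the lacIq cassette plasmid minus that of the lacIq empty vector at generation 20. Generation 40 will show whether any benefit lasts. A benefit confined to the lacIq pair will be read as suggesting interference from spreading, without proving it. The barrier has limited support, all from E. coli, and its mechanism is inferred, so we will repeat all four arms in any further production host.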